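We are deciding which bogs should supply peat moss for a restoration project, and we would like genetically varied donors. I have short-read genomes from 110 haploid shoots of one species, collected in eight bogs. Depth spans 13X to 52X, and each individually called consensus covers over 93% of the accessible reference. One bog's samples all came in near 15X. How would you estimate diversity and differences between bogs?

Your 15X bog could look like a poor donor simply because shallow sequencing favors reference alleles, even in nearly complete genomes. Restricting analysis to universally called sites can hide that effect by removing much of the variation you want to conserve. I would proceed this way.

First, mask low-quality, heterozygous and indel-adjacent calls in each shoot. Calculate every pair's distance as mismatches divided by bases called in both, counting invariant bases and allowing gaps in other shoots.

Next comes the decision that matters most. Plot depth against distance to the reference and mean distance to a fixed panel about equally related to all eight bogs. Admit only shoots beyond the point where the curves flatten. Their average distances give π within bogs and Dxy between bogs.

If a bog has fewer than two qualifying shoots, divide its π by that of equally shallow shoots from one well-sampled bog, using the same regions.

Finally, replot the retained shoots. Any remaining trend as large as the differences among bogs needs correcting before you choose donors. Trust rankings more than absolute values.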